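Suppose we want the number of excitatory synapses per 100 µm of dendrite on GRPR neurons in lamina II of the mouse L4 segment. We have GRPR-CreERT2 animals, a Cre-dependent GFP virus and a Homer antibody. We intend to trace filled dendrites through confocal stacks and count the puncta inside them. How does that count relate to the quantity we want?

Let a dendrite of length L carry N synapses, of which a fraction p is visibly labelled. Ignoring false positives, the expected measured density is pN/L. This approximates the true density only when p is near one.

Crucially, p belongs to the receiving cell. Many synapses on GRPR neurons have very weak Homer staining, and some have barely any, so p probably falls short. Brighter neighbours tell us only about their own p. Homer1 mRNA is no guide either, since it is not reduced in these cells. Tracing more dendrite simply estimates pN/L more precisely.

We therefore need a label independent of Homer detection. Cre-dependent PSD95-tagRFP marks most spines, including sites with barely visible Homer, although the two counts have not been compared.

Co-inject AAV9.flex.PSD95-tagRFP and AAV8.flex.GFP intraspinally, give tamoxifen four to five days later, and fix after another two weeks. Since extra PSD95 might change N itself, compare spine density with fill-only controls. On doubly labelled dendrites, select tagRFP puncta with the bouton channel hidden, confirm that they face glutamatergic boutons, and divide their number by L.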